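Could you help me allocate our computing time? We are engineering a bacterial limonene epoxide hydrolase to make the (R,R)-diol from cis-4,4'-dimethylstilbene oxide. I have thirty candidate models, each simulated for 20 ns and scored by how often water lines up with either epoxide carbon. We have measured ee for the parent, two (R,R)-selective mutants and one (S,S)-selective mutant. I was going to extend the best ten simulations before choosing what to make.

Spend the allocation on quantum chemical transition states, and put the other twenty candidates back into consideration. Your substrate has a tolyl ring on each reacting carbon. With such groups, alignment scores can be as uninformative as a coin toss. Water in your simulations stays 2.8 Å or more from carbon, but the deciding clashes and ring stabilization seem to emerge around 2.4 Å. Longer runs will not reach that region.

Start with your four measured enzymes. From each, carve out about 300–350 atoms comprising the epoxide, attacking water, catalytic residues and pocket walls. Set protonation states to suit the mechanism, cap severed bonds with hydrogen, and freeze selected atoms at the edge.

Use B3LYP-D3(BJ)/6-31G(d,p) to optimize the bound reactant and both ring-opening transition states, starting from more than one substrate pose. Run frequencies at the same level, confirming one imaginary mode per transition state, and obtain zero-point energies and SMD solvation at dielectric constant 4. Add those two corrections to single points computed with 6-311+G(2d,2p).

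Subtract the energy of the transition state leading to (R,R) from that leading to (S,S). This gap gives ee ≈ tanh(gap/2RT), so about 7 kJ/mol means 90% ee at room temperature.

Make sure your (S,S)-selective mutant comes out negative and the (R,R)-selective ones positive. The method has had little testing, all of it after the fact, so this check matters. Expect errors of around 5 kJ/mol, sometimes more, and let your own errors set the margin for ties.

Next, run as many candidates as you can afford. Look over each transition state for tolyl groups hitting side chains, ring hydrogens within about 2.7 Å of the attacking oxygen, and an attack angle far from 145°. Check whether the dihedral between the epoxide C–C bond and the attacked carbon's ring is near zero. No one feature explains every mutant, so choose by large positive gaps. Finally, check each barrier above the bound reactant, because a selective mutant may be too slow to use.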